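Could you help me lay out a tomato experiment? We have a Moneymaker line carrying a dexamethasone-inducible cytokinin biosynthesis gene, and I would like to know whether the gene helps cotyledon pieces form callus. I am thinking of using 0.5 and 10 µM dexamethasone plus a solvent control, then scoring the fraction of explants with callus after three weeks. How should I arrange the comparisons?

Put wild-type Moneymaker on all three treatments too, with matched solvent, explant age and scoring day. An inducible line can show its phenotype before induction. This happens in Arabidopsis XVE-YUC1 protoplasts, which form extra callus without inducer, and it is a risk to check in your tomato line. Comparing dexamethasone only with solvent would hide such a gain and could make a helpful gene look useless.

Compare the two genotypes on solvent first. If they differ, use the line's callus frequency minus that of identically treated wild type as your result at every dose, including zero.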